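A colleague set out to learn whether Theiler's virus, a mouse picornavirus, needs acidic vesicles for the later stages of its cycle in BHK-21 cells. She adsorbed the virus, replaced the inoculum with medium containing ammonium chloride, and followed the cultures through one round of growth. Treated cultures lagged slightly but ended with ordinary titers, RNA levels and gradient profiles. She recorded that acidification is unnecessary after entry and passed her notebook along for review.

The notebook supports a narrower statement, which is that final yield was unaffected by uninterrupted treatment. It does not show what happens when neutralization begins in the middle of exponential growth. That can severely depress titer, RNA and capsid production at a dose that seems harmless when supplied from the beginning. Three readouts from one regimen can all miss it. This behavior is thinly documented and unexplained, but it is easy to look for.

The essential revision is a series of addition times. She should locate the exponential phase on her untreated, synchronized curve, then introduce drug to separate dishes after adsorption, shortly before that phase, at its center, at its finish and on the plateau. Close spacing matters, since a delay of a sixth of the cycle can be enough to miss the response. Controls need identical medium changes, and all dishes need a common harvest.

For each start, she should express titer and RNA as log10(treated/control). A companion dish collected at dosing will show whether the drug halts accumulation or removes what was already there.

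The lag deserves its own test. Cold binding, brief warming in drug and a washout will show whether slower entry could account for it.

At any sensitive time, she should resolve empty and full capsids on gradients, follow maturation cleavage on gels and stain for double-stranded RNA. Missing capsids would not prove an assembly defect, because weaker translation removes them too. She therefore needs a measure of viral protein synthesis and a replication inhibitor for comparison.

Finally, she should repeat the series with bafilomycin and compare vesicle pH in that window after long and short exposure. Reacidification confined to long exposure would favor cellular compensation.

Her original claim stands only if every timed addition is ineffective while the vesicles are demonstrably neutralized.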